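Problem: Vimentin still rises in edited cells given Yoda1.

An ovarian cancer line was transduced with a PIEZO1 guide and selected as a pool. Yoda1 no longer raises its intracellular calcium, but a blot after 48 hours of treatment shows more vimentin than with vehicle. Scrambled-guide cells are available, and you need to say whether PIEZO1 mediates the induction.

A quick verdict of "failed knockout" or "off-target effect" would go beyond the data. So would crediting the whole induction to PIEZO1 because calcium entry is gone. Imaging samples minutes, whereas two days may allow other drug actions. Although PIEZO1 loss often erases even four-day responses, partial persistence is possible. Experience differs among laboratories for untested reasons, so resolve it in your line.

1. Set up edited and scrambled-guide cultures side by side, each with vehicle harvested at matching times. Plan three or more independent repeats, and inspect basal marker levels.
2. Use low-passage, genotyped cells. At each passage, make sure that even your highest Yoda1 concentration evokes no calcium rise.
3. Show that ATP still raises calcium and that a separate stimulus, such as EGF, still induces the marker.
4. Across several concentrations, sample transcripts at about 3 hours and proteins at 24 to 72 hours. Off-target effects can also scale with concentration, so include both genotypes throughout.
5. Work out how much of each response remains: R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in control). This is the central comparison, because a visible increase may still be much smaller than the control's. Read zero as fully dependent and one as independent. State the uncertainty, distrust R when controls barely respond, and test the genotype-by-treatment interaction with repeats matched. Never apply a transcript's R to a protein.
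6. Seek agreement from PIEZO1 siRNA, and challenge the early responses with an intracellular calcium chelator such as BAPTA-AM.
7. Retest any residual in validated null clones. Its disappearance points to functional cells in the pool, while its survival supports off-target activity.

Assign to PIEZO1 only what genetic removal takes away, and rest the mechanism on conditions with robust control responses and low R. A residual here does not make late effects generally off-target, especially as early RNA and late protein differ in both timing and readout. It may also be absent with other cells, agonists or mechanical stimuli.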